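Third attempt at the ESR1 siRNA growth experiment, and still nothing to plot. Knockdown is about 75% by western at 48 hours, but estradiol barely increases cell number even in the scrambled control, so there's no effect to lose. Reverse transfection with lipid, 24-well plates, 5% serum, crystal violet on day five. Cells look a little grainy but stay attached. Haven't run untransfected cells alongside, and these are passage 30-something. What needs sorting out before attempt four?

The estradiol response needs to work in untransfected cells before another knockdown is worth doing. My first suspect is the medium. If that 5% serum is charcoal-stripped, the cells still need three to four days of washout. If it's ordinary serum, its estrogen and the phenol red (also in standard Opti-MEM) add background but needn't saturate the receptor. Left unfed in it, the cells can build up secreted factors that drive growth and blunt the response. Sparse seeding and daily medium replacement help with that, whereas adding more estradiol doesn't.

Next comes lipid toxicity, which would fit the graininess, followed by drift at this passage or confluence before day five.

I'll run one pilot with untransfected, lipid-only and scrambled cells, each given vehicle, fresh 1 nM estradiol or 100 nM fulvestrant in triplicate. I'll use phenol red-free medium with 5% stripped serum and no insulin, seed about 15,000 deprived cells per well, treat the next day and refeed every two to three days. Fixing spare wells at treatment will separate stalled cells from fast-growing controls. If I've been using ordinary serum, I'll also seed untransfected cells in it at 10,000 cells/mL and compare unchanged medium with complete daily replacement, each with vehicle and estradiol, since the gain varies between stocks.

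- If untransfected vehicle cells grow well in stripped serum and fulvestrant suppresses them, estrogen may remain. I'll extend the washout or change serum lot.
- If untransfected cells respond but lipid-only cells don't, the reagent is responsible. I'll halve it, omit antibiotics and change the medium after overnight transfection, or transfect already attached cells.
- If only scrambled cells fail, I'll drop to 5 to 10 nM siRNA and try another control duplex.
- If untransfected cells ignore both drugs while subconfluent, I'll switch to an early vial and test for mycoplasma, another possible cause of graininess. Thawing one now will save a week.
- If vehicle wells are nearly confluent at the end, I'll halve the seeding density.

The 75% knockdown is workable, but I need to recheck it under gentler conditions and on day five. Attempt four goes ahead once scrambled cells give roughly a twofold response, ideally with two independent ESR1 siRNAs. If transfection keeps spoiling growth, I'll use GREB1 or TFF1 induction at 24 hours as the readout, or move to inducible shRNA.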